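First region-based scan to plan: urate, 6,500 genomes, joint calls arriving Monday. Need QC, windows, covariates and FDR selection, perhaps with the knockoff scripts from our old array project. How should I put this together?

I'd build the primary scan on an established pipeline such as STAARpipeline or REGENIE, then add sequential regression knockoffs designed for sequence data, as in KnockoffScreen. Check what your array scripts generate. Hidden Markov model knockoffs, even with the recommended 50 states, can exceed the target FDR when each window is scored by its own marginal p-value, as here. They may reproduce LD too weakly, letting null windows near real signals beat their copies. Common variants are affected too, so dropping rare ones is no safeguard.

For QC, drop samples with coverage below about 15x, contamination above 2 to 3%, sex mismatches or outlying heterozygosity within their ancestry group, and remove duplicates. Split and normalise multiallelic sites, keep PASS variants, mask genotypes with GQ below 20 or depth below 10, and require 95% call rate. Exclude low-complexity regions and gross Hardy-Weinberg failures. Compute PCs and kinship from pruned common variants.

Adjust urate for age, age squared, sex, batch and ten PCs, inverse-normalise the residuals, and include the covariates again in the model. Exclude people on urate-lowering drugs if they are few. Keep BMI, eGFR and diuretics for a sensitivity analysis, since adjusting for heritable traits can distort associations.

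Test variants individually at a minor allele count of 20 or more. For those below 1% frequency, use 2 kb windows sliding by 1 kb, plus gene-based coding masks, combining burden and SKAT with ACAT. Require at least ten minor alleles per set.

For selection, use five knockoff copies at 10% FDR in unrelated participants. First check calibration of the generator and window score together on one chromosome with a few hundred simulated phenotypes, both null and with planted signals, since only the latter reveal leakage through LD. If it fails, or you would lose many relatives, use the primary scan with thresholds of about 5e-9 for variants and Bonferroni for windows. Merge neighbouring hits and condition on lead variants before counting loci, remembering that window-level FDR doesn't automatically carry over to loci.

Before Monday, clean the phenotypes, fix these settings in writing and rehearse on 1000 Genomes chromosome 22. When the calls arrive, run chromosome 4 first. SLC2A9 should be unmistakable, usually with ABCG2 behind it, and if it is missing, check sample ID matching.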